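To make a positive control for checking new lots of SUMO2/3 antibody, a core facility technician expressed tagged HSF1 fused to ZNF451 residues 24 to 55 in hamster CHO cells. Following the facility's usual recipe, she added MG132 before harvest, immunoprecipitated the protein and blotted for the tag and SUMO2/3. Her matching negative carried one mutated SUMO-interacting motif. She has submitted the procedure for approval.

Remove the MG132 step before approval. It may dim the very band she wants, probably because proteasome inhibition leaves little free SUMO2/3 for the module to use. She should prepare untreated cells and score each pulldown as SUMO2/3 intensity over tag intensity. Laboratories have had mixed outcomes, and this may not carry over to HSF1 in CHO cells, so paired drug and vehicle dishes should confirm the choice.

Her negative also needs the other motif mutated. Otherwise, residual conjugation could be mistaken for antibody cross-reactivity.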